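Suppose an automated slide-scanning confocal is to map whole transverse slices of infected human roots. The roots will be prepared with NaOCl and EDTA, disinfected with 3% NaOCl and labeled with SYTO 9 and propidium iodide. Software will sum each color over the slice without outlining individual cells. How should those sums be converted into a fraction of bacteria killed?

Let G be green signal from live bacteria and D be red signal from dead ones. The desired fraction is f = D/(D + G).

However, root dentin exposed to NaOCl and EDTA contributes red after staining, even uninoculated. Call this B. The scanner records R = D + B, so the obvious ratio is

q = (D + B)/(D + B + G).

Subtracting gives

q − f = BG/[(D + G)(D + B + G)].

Whenever background and survivors are both present, q overstates killing. Scanning more tiles does not reduce this bias.

The first task is therefore to shrink B. Replace the preparation with saline between files, sonically activated 17% EDTA and an ultrapure water rinse.

NaOCl disinfection still contributes to B. Estimate that contribution, b, from uninfected slices matched in treatment, staining, area and settings, giving

f ≈ (R − b)/(R − b + G).

This correction is an untried starting point that assumes comparable background in both sets. Configure the software to estimate b for each treatment before forming ratios, and use culture for groups whose bacterial red cannot be resolved from it.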